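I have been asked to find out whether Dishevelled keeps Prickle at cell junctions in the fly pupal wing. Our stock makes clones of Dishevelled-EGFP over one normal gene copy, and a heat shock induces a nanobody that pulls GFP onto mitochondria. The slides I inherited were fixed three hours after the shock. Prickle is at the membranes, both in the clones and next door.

Ordinarily I would compare each clone with its neighbors and credit untagged Dishevelled with rescue, but that could hide a real release. Trapping the tagged pool can disrupt complexes despite the normal copy, and the disruption can travel distally into untargeted cells. Prickle can regain membranes within an hour, and stays largely junctional in nulls, so neither these slides nor mutants settle it. I will fix immediately after induction, then hourly, and measure cytoplasmic Prickle cell by cell outward on both sides, taking my reference where the signal levels off.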